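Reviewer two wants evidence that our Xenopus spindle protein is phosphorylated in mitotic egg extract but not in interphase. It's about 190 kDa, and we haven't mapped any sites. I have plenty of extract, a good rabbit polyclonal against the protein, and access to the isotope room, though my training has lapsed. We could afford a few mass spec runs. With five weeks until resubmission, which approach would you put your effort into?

I'd put the effort into a mobility shift with a phosphatase control, and send an immunoprecipitate for mass spec in parallel, since a 190 kDa protein may not shift visibly and facility queues can eat your five weeks.

Split one CSF extract, keep half arrested, and release the rest with 0.4 to 0.6 mM calcium chloride plus 100 µg/mL cycloheximide for 45 to 60 minutes. Confirm both states by sperm nuclear morphology. Immunoprecipitate from each with phosphatase inhibitors present, wash into inhibitor-free phosphatase buffer with manganese, and divide the beads between buffer alone, lambda phosphatase, and phosphatase plus vanadate and EDTA. About 400 units for 30 minutes at 30°C is usual. Blot these beside 0.5 to 1 µL of each extract on a 5% or Tris-acetate gel, run long. A mitotic shift that collapses with phosphatase, in three independent extracts, should satisfy the reviewer.

If there's no shift, spend a week at most on a low-percentage gel with about 20 to 25 µM Phos-tag, soaking it in EDTA before transfer. You can also probe the immunoprecipitates with MPM-2 or a phospho-CDK substrate antibody, though only a positive result is informative.

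For mass spec, book now and immunoprecipitate from about 200 to 500 µL of each extract, aiming for a Coomassie-visible band. Give the facility both the L and S homeolog sequences if you use laevis, and ask for phosphopeptide intensities normalised to the protein's unmodified peptides, because failing to identify a site in interphase doesn't prove its absence. For the same reason, describe the phosphorylation as enriched in mitosis.

Radiolabelling is the fallback if nothing is convincing by week three. Adding gamma-32P ATP to each extract and immunoprecipitating needs neither a shift nor known sites, so book your refresher now or line up an authorised colleague to do it.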